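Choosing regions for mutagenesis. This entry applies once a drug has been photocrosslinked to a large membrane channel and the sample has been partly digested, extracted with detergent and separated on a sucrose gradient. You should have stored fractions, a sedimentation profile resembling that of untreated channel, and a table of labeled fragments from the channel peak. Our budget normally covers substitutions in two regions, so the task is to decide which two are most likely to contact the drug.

The customary choice is the top two entries in the table, but that table ranks only pieces that stayed attached. The best candidate may have dropped off the nicked channel without noticeably slowing it. This possibility rests on sparse evidence, so check it in your preparation before ordering primers.

1. Set up matching gradients for uncut channel and for digests labeled with and without excess drug. These supply a recovery standard and define competable signal.
2. Detect label and protein on gels of every fraction, pellet included. Losing a tenth of the mass slows a complex by only about 7%, so the profile cannot tell you which tubes to skip.
3. Identify competable bands from top to bottom by mass spectrometry or N-terminal sequencing. This step is the most likely to change your shortlist, because channel fragments can hide among other drug-binding proteins in the light fractions.
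4. Label and digest purified channel, then run it unfractionated. Extra labeled bands relative to the peak flag missed candidates, though purification may itself affect cutting and labeling.
5. Calculate label/stain without competitor minus label/stain with competitor wherever each fragment sediments. This distinguishes strong labeling from mere abundance.
6. Total each fragment's competable signal across tubes, dividing each measurement by the proportion loaded, and compare the grand total with uncut channel. These sums give shares and expose losses. If detached regions carry a fraction f, scale the old shares by (1 − f). With f = 0.5, a leader at 70% drops to 35% and could be overtaken. If f is unknown, the ranking applies only to the peak.
7. Align labeled and unlabeled pieces, merging precursors with products, so that you do not select one region twice. Leave margins around ends estimated from mobility.
8. Choose two regions from this complete map and test the mutants for binding. Crosslinking yield does not measure affinity, and both regions might form one site.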